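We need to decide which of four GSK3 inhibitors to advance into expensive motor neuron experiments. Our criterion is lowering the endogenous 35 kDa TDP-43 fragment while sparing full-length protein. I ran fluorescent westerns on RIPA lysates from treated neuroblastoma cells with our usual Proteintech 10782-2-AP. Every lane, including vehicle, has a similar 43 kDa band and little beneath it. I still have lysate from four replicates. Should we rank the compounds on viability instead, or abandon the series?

Blots like yours can arise when an antibody detects abundant full-length TDP-43 but leaves the scarce fragment buried in background. That can happen with 10782-2-AP despite its overlapping immunogen. Without a measurable vehicle band, an inactive compound looks identical to one that cuts the fragment by more than half, so postpone your decision.

Rerun the lysates on PVDF with Abcam ab57105, using 1:1,000 overnight at 4°C and switching to a near-infrared anti-mouse secondary. Simply scanning the old membrane harder also raises background. The swap does not help in every laboratory, so establish first that your vehicle fragment could lose most of its signal and still be measured. Include a TDP-43 knockdown sample if available.

From background-subtracted, unsaturated bands, calculate fragment/loading control, fragment/full-length and full-length/loading control. Divide each by its vehicle value. Advance compounds that consistently lower the first two while leaving the third near one and preserving viability.

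Before paying for neurons, examine the insoluble material too. Soluble fragment can fall through aggregation as well as through reduced cleavage or faster clearance.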